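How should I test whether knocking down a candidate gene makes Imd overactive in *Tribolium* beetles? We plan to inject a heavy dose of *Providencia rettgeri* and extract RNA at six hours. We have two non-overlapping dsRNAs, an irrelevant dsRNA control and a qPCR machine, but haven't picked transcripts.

**Best answer:** Off-target silencing is the usual worry, but your two independent dsRNAs cover that.

Think instead about measuring excess on top of a powerful stimulus. A response close to its maximum can't report much more, and one fed by two pathways can conceal a change in either. Your most inducible peptide gene might therefore make a real regulator look irrelevant.

In *Drosophila*, six hours into a strong *P. rettgeri* infection, Diptericins can miss the loss of an Imd inhibitor, probably through saturation, while *Attacin D* detects it. Toll input, which varies with the stimulus, can also hide repressors of Relish-only transcription. Findings vary among labs, and beetles need their own check.

Screen several antimicrobial transcripts under your exact challenge. Favour those whose induction disappears with *Relish* knockdown and survives Toll pathway knockdown. Then deplete a known Imd inhibitor, if available, and keep a transcript that rises above infected controls. If none does, lower the dose and repeat.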